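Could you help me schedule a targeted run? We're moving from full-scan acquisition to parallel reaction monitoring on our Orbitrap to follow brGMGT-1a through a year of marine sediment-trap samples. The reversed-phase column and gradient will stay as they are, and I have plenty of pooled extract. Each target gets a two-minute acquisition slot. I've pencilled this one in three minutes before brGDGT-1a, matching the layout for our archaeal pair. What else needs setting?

Move that slot first, because fragments you never acquire cannot be recovered later. The archaeal bridged lipids run ahead of their unbridged partners, but brGMGT-1a runs just behind brGDGT-1a. On one reversed-phase method its two maxima trail by roughly 0.4 and 0.7 minutes.

1. Inject the pool with a full scan and unscheduled MS/MS of m/z 1019.994, to establish the timing on your own gradient.
2. Find brGDGT-1a at m/z 1022.010, extracting at about 3 ppm.
3. Examine the 1019.994 trace in the minute after that peak, and then everywhere else.
4. Match each candidate's fragments against published spectra. Reject brGDGT-1b, which shares the target's formula and so passes any mass filter. If nothing is convincing, repeat the injection with an extract known to contain brGMGT-1a.
5. Record the offsets of all confirmed peaks.

Centre the slot on those offsets, leaving room for both parts of the double peak. If they agree with the figures above, acquire from half a minute before brGDGT-1a to a minute and a half after it.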